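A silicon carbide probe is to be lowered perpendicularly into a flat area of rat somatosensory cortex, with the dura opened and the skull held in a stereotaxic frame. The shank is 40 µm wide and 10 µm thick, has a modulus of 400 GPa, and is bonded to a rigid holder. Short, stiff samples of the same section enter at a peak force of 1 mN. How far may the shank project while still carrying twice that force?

Before puncture, the tissue pushes back with an axial load P. A small sideways deflection y(x) then obeys EIy'''' + Py'' = 0, where E is the modulus and I is the smallest second moment of area. The solution is y = A sin(kx) + B cos(kx) + Cx + D, with k² = P/(EI). The holder imposes y = y' = 0 at the base.

The tissue supplies the remaining conditions. A curved, sheathed ganglion can roll or let the point slide, removing lateral support and giving kL = π/2, equivalent to an effective length factor K = 2. Here, flat, immobilized cortex is entered squarely, so we take the usual pinned tip, with y = y'' = 0 at x = L.

Eliminating the constants gives tan(kL) = kL, whose first positive root is 4.493. Hence P = 20.2EI/L², or approximately π²EI/(0.7L)².

For this section, I = wt³/12 = 3.33 × 10⁻²¹ m⁴. Setting P = 2 mN gives L = √(20.2EI/P), just under 3.7 mm. A projection of 3.5 mm therefore meets the requirement.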